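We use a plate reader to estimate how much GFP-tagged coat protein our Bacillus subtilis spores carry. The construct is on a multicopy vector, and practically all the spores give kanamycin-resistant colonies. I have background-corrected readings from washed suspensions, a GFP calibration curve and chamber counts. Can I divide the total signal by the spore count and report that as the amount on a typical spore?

That gives a mean, which may blend bright spores with many dark ones. Even 99% resistance cannot exclude this, because keeping a plasmid does not guarantee surface labeling. Pick a few hundred spores in brightfield and score their fluorescence against untagged spores. Divide your mean by the positive fraction to estimate the amount per labeled spore. For a more uniform population, integrate one chromosomal copy, accepting a lower signal. Labeling can then top 90%, but recount, as that figure is known only for exosporium proteins in one species.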